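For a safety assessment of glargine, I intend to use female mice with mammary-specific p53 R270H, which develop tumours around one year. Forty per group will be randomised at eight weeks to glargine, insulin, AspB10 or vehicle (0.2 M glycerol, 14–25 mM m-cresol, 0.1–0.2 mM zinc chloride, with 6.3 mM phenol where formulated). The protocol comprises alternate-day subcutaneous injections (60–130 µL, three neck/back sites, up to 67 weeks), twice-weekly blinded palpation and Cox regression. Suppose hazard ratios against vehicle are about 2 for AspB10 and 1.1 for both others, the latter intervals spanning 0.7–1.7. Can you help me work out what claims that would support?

The first consideration is what separates the groups besides the compound. Roughly 235 injections, with their handling, irritation and preservatives, could shift tumour onset. However, the vehicle mice receive the same schedule, so that burden is already in the baseline. To conceal a doubling of hazard, the small formulation differences would have to nearly halve mammary tumour hazard, or the shared procedure would have to accelerate tumours until no further effect could show. The former is implausible, and the AspB10 response argues against the latter.

Hypoglycaemia does not cancel, because only the insulin-treated groups experience it. Early deaths would reduce the number at risk, but Cox regression accommodates this through censoring. Material bias would require substantial losses related to tumour susceptibility, and nothing described suggests that.

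The results would therefore support the claim that the model detected the tumour-promoting effect of AspB10, while neither glargine nor insulin detectably shortened tumour latency at the doses tested. For glargine, the data are compatible with anything from a 30% lower to a 70% higher hazard than vehicle. That argues against a doubling but leaves a moderate increase open. Glargine and insulin gave similar estimates, although equivalence, or a difference between glargine and AspB10, requires the direct contrast and its own interval. A fair summary is that no increase in mammary tumour hazard was detected with glargine (hazard ratio 1.1, interval 0.7–1.7) in a susceptible mouse model with a working positive control.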